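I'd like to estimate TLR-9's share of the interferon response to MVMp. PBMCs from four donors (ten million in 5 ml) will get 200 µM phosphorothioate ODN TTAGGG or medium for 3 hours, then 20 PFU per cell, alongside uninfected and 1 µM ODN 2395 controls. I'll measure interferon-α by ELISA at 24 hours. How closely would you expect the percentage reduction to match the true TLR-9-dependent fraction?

Suppose we see a 90% reduction, the uninfected cells are quiet and ODN 2395 responds well, yet our estimate is wrong. Those controls show that TLR-9 works, but neither shows that the inhibitor blocks only TLR-9.

So let's check the dose. For the usual 24-mer, 200 µM is roughly 1.6 mg/ml of sticky phosphorothioate polyanion, tens to hundreds of times the usual concentration. This sequence also inhibits cGAS and can suppress TLR-7 responses and STAT signalling, which supports interferon amplification. We need only low micromolar levels for several of those effects, so they are likely here. We might also impair virus uptake, although that is less certain. Even showing that it abolishes the ODN 2395 response would not establish selectivity.

We should therefore expect the reduction to overstate TLR-9's share, possibly approaching complete inhibition whatever the true fraction. It would match closely only if TLR-9 happened to drive nearly everything. We should titrate from about 0.1 to 10 µM alongside a backbone-matched control oligo, choosing the lowest dose that blocks ODN 2395 while sparing TLR-7 and cGAS stimulation, viability and virus uptake. If no such window exists, we need an independent antagonist or genetic TLR-9 loss before quoting a fraction.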